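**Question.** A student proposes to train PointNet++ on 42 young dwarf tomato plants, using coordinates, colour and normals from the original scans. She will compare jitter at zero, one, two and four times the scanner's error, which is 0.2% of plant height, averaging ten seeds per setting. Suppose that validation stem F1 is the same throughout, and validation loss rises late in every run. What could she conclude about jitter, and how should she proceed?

**Model answer.** Run-to-run variation might be thought to hide an effect, but ten seeds per setting make it unlikely to conceal a large one.

The important limitation is that all the doses are multiples of a yardstick that may be unrelated to the response. A flat result across such doses cannot distinguish an ineffective treatment from an insufficient one. When noise is used against overfitting, the sufficient amount is probably whatever stops the model identifying its training cases, however unnatural that amount may be.

Four times the scanner's error sounds generous, but is under 1% of height. The rising validation loss shows that overfitting survives at every setting, probably because positions in the 42 plants can still be recalled. She may conclude only that jitter up to 0.8% gives no detectable help. To declare jitter ineffective would risk abandoning a substantial improvement.

She should extend the series into noise that visibly destroys the organs. On limited evidence, young tomato clouds with colour and normals can gain about 15 points of stem F1 at 4-11% of height, despite being unresponsive below 1%. With plants at unit height, she should test σ = 0, 0.02, 0.04, 0.08 and 0.12, adding unclipped Gaussian noise to each coordinate at each training load. Colours, normals, labels and evaluation clouds stay unchanged. If the earlier doses were simply too low, stem F1 should climb to a plateau and the late rise in loss should fade. She should then take a value within that plateau and test it on plants not used for selection.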